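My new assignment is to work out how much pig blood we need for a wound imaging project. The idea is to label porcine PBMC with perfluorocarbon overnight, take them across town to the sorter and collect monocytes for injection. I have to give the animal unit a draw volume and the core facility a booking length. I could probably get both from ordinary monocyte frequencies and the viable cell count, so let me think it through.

A quick estimate could promise ten times more sortable CD14+ cells than we get. That is about how far the CD11b+CD14+ fraction of human PBMC falls below unlabeled cultures under one overnight perfluorocarbon procedure with transport, and viability gives no warning. For pigs it is only a possibility, but it is too large to leave out of a blood request.

First, I need labeled and unlabeled flasks from the same animal, cultured, harvested and driven over together. I'll begin with a single pair.

Second, I need a monocyte definition that works without CD14. This matters most, because a nearly empty CD14 gate won't tell me whether to ask for more blood or change the sort gate. The human panel is viability, CD45, CD11b, CD14, HLA-DR and CD33 or CD64. I'll have the core help me validate a porcine counterpart, starting from CD172a and scatter, and I'll keep CD14 as a readout.

Third, I'll size the pilot acquisition as though only 5% of the unlabeled CD14+ frequency will show up. Supposing an 8% baseline, 500 events would need 500 ÷ 0.004, or 125,000 live CD45+ singlets. That sharpens the estimate without putting any cells back.

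Fourth, I'll add counting beads. Monocyte events divided by bead events, times beads added, gives monocytes per tube, which I can scale to the flask and then to each milliliter of blood.

Finally, I'll compare the flasks. With similar counts, I'll repeat in more pigs and go ahead, sorting without CD14 if it is faint. With a lower labeled count, the draw volume becomes monocytes required divided by measured yield per milliliter, plus an allowance for sorting losses. Adding a cold EDTA flask rinse and recounting is worth a try, though I can't budget on its working.

Today I'll request only the pilot bleed and an analyzer slot.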